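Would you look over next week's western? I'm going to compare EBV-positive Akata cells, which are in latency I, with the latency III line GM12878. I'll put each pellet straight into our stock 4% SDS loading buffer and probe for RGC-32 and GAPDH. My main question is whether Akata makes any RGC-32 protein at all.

What catches my eye is that you are asking "any at all" of a latency I line lysed in stock SDS buffer. That preparation can give an empty lane despite RGC-32 being there, and GAPDH won't alert you. With 300 mM NaCl added, latency I cells show a faint band and latency III cells show a stronger one than before. Expect Akata to be weak, and validate its band by knockdown. Remake your 4% SDS buffer with NaCl at a final 300 mM, and use it for both pellets next week.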